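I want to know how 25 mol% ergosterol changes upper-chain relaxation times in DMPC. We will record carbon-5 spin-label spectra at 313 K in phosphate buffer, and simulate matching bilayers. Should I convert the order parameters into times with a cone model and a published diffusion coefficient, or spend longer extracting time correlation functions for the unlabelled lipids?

Best answer. Most people would ask about gel formation, but 313 K is well above DMPC's transition.

The weak point is deducing how fast something moves from how far it moves. Tighter confinement guarantees quicker relaxation only if the underlying diffusion stays the same. Your single coefficient assumes that, so any ordering by ergosterol would automatically be reported as a speed-up, possibly a false one.

In simulated fluid DPPC, cholesterol raises upper-chain order substantially, but the predicted speed-up is missing. The segment's time hardly moves, while a nitroxide there becomes about twice as slow. Nobody has established why, and labs report mixed results, so for your mixture this is a suspicion to test.

Take the second route. Follow the cross product of the two C–H bonds at sn-2 carbon 5, and fit its second-rank correlation function with two exponentials plus a plateau. Take order from the plateau and time from the weighted mean of the decay times, separately with and without ergosterol.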